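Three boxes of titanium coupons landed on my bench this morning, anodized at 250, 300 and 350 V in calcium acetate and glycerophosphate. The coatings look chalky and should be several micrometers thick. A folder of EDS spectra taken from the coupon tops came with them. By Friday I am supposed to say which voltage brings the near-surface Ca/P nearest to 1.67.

Picking the closest number from that folder could select the wrong voltage. On rough coatings, top-down Ca/P can exceed the cross-section value by as much as about 0.5, and unevenly, so real apatite may look too calcium-rich while a calcium-poor coating looks ideal.

My week must therefore go into sections. After running thin-film diffraction on all three, I will cut perpendicular to the coatings, embed in conductive resin, polish, and confirm that the edges are intact. I want at least three separate metal-to-resin line scans per voltage at 12 kV.

From each scan I will keep the last 2 µm before calcium and phosphorus fall into the resin, omitting voids and shortening the window if it reaches the titania-rich layer. I will divide mean calcium by mean phosphorus, both in atomic percent, and compare each voltage's mean and spread with 1.67.

This approach has only modest support, so I need to see whether my winner shows apatite by diffraction. The folder's values stay in the report because polishing can wash out soluble calcium.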